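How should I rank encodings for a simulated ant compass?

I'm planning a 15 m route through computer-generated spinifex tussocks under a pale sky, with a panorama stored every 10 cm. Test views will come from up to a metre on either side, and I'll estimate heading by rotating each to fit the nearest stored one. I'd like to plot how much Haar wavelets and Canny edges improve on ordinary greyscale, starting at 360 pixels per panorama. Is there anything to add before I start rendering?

Add a fourth curve, for greyscale with every sky pixel set to zero. This will affect your conclusion more than anything else.

Your panoramas are 1°/px. At that resolution, in level tussock scenes with nothing blocking the view, blacking out the sky turns roughly the weakest encoding into one that equals Canny and outperforms wavelets. Your planned plot would make feature extraction look responsible for an improvement that plain pixels can also achieve.

Here is how I would run it.

1. Export a sky mask with each render and check it by eye. Apply it to route views and test views alike, and keep the originals for the raw curve.

2. For each encoding, try every column shift, choose the one with the lowest mean squared difference, and compare the resulting heading with the truth.

3. At each sideways offset, calculate the fraction of locations that are wrong by more than 22.5°. Use the offset where this reaches 10% as the score.

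4. Repeat at 0.5, 2 and 4°/px. At 0.5°/px, use the magnitudes of the first-level vertical Haar details, which outperform pixels and edges there in most conditions. Their lead in level, open views depends on fine detail and disappears with downsampling. Horizontal details are the better wavelet for coarse versions of those views.

5. Repeat with pitch and roll of 5° and 10°, and with an object blocking part of the panorama. Expect masked pixels to win most roll conditions, fall behind wavelets under strong pitch and suffer badly from the object. Canny deals with obstruction best from 1 to 4°/px, although slight pitch wrecks it at the coarse end.

Draw both pixel curves in every panel. Then calculate each encoding's improvement as its score minus the better pixel score for that same resolution and condition, and call it a benefit only where that difference is positive.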